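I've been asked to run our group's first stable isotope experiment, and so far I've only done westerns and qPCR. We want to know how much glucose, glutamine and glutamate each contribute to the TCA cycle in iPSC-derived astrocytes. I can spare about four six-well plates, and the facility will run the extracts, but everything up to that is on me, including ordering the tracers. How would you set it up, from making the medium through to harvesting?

I'd run three chemically identical media, each with a different nutrient labelled. Order uniformly labelled 13C glucose (1 g), glutamine and glutamate (100 mg each) from Cambridge Isotope Laboratories or Sigma.

Start with DMEM lacking glucose, glutamine and pyruvate. Add 5.5 mM glucose, 1 mM glutamine, 100 µM glutamate and your usual supplements, then filter sterilise. Omit GlutaMAX and use dialysed serum, if any, to avoid diluting the label.

Use one plate to pilot each tracer at 4 and 24 hours, checking signal and labelling. Have the spent medium measured too, because astrocytes can exhaust glutamate. Choose the longer time only if it lasts. Use the other three plates for independent differentiations, ideally, with two wells per tracer, swapping one duplicate per plate for an unlabelled control.

Feed near-confluent cells unlabelled experimental medium the day before, then rinse and add 2 mL of warm tracer medium. To harvest, save some medium, rinse within seconds with ice-cold saline, and add 0.5 to 1 mL of 80% LC-MS grade methanol chilled to -80°C. Scrape on dry ice, spin at 16,000 g for 10 minutes at 4°C, and store supernatants at -80°C.

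Agree the extraction with the facility beforehand, and ask for citrate, alpha-ketoglutarate, malate, aspartate and glutamate labelling corrected for natural abundance. Rehearse on an empty plate, since speed matters most.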